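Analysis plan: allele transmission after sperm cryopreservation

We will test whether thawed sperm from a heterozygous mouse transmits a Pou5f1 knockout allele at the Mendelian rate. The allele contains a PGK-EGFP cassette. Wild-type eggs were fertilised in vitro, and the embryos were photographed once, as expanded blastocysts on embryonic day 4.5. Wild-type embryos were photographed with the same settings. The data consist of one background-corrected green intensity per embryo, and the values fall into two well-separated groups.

We will score the bright group as carriers and use its frequency as the estimate of transmission.

Such a count can mislead when embryos are imaged before the gene hosting the cassette is strongly transcribed. A PGK reporter can remain dim until then, so morulae carrying an insertion at Sox2, for example, could pass for wild type. Here the host is Pou5f1, which turns on strongly around the 8-cell stage, and its reporter can be sorted in morulae. Our images were taken about two days after that onset. In p = t × d, the detectable share of carriers, d, can therefore be taken as one, and the visible fraction, p, estimates transmission, t, directly.

The threshold will lie in the gap between the intensity groups, above the wild-type values. We will report positives divided by all scored embryos, with a 95% binomial confidence interval, and run a two-sided exact binomial test against 0.5. The eggs came from noncarriers and contribute no EGFP. No timing correction or additional imaging is needed.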